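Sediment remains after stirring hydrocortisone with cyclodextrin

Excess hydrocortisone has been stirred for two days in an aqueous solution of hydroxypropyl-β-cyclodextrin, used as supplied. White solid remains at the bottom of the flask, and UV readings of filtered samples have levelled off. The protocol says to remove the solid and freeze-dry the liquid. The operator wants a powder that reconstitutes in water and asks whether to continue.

Continue with the protocol. The sediment is the excess hydrocortisone, and the plateau suggests that the solution has reached equilibrium.

Keeping only the liquid can be costly when the carrier is an insoluble, crosslinked cyclodextrin nanosponge. Loaded particles then settle with the waste, and water supplies little dissolved drug to the network. Such carriers may load far better from a concentrated ethanol solution, with the solid collected by filtration.

Here the cyclodextrin is uncrosslinked and dissolved. Its drug complex is in the liquid, and there is no network to fill or filter off. Water drives hydrocortisone into the cavities, whereas ethanol would weaken that binding.

1. Pass the suspension through a 0.45 µm low-binding membrane to remove undissolved drug.
2. Freeze the clear filtrate and lyophilise it.
3. Dissolve a weighed portion and measure hydrocortisone by UV against matched standards and a cyclodextrin blank.
4. Report the content, saying whether it is relative to carrier mass or total powder mass.
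5. Confirm that the powder gives a clear solution at the intended concentration.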